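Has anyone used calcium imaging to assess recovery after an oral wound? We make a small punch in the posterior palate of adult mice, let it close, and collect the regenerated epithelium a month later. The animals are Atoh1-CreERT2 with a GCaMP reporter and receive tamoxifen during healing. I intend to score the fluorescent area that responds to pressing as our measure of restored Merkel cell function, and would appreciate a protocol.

That score could rise without a single Merkel cell returning. Even in unwounded adult mouth, Atoh1-CreERT2 may label predominantly other epithelial cells, likely keratinocytes, and these have their own calcium response to pressing. Simple regrowth could then look like sensory recovery. Establishing identity matters most, so give the first two steps the most care.

1. Use VGLUT3-Cre to drive GCaMP6f. It is highly selective for Merkel cells in normal palatal epithelium, although some sensory neurons express it too.

2. Co-stain healed and uninjured whole mounts for GFP and keratin 8. Work out specificity as double-positive/GFP-positive and coverage as double-positive/keratin 8-positive, counting cells or, if they merge, measuring areas. You need high specificity to credit signals to Merkel cells. The Atoh1 evidence is sparse, and regenerated tissue may differ with either driver, so let this stain make the choice.

3. Loosen the epithelium with room-temperature dispase, starting with 1–1.5 hours. Lay the flat region behind the rugae with its basal surface on a coverslip, add roughly 1 mm of 1.5–2% low-melting agarose, and image from below.

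4. Deliver one-second compressions with a flat probe, 45–90 seconds apart, at increasing depths. Normal tissue usually reaches threshold between 100 and 500 µm.

5. Align the frames, drop blurred ones and subtract background. Outline individual cells 9–12 µm wide and compute (F − F0)/F0, where F0 is the prestimulus signal. Reject ragged patches and cells that stay bright. If you extend this to gum, accept only clustered cells.

6. Apply 75 mM KCl to identify living cells. Most healthy Merkel cells may be silent during compression, so compare the responding fraction with your uninjured controls.

If you want to know whether any broad responses depend on Merkel cells, repeat the experiment using Fura-2 in epithelial Atoh1 knockouts, which lack them.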